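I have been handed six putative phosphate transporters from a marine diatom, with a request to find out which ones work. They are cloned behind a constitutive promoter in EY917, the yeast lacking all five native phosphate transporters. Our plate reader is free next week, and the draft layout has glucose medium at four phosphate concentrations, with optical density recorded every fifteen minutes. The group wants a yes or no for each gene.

What would a flat curve mean? With inorganic phosphate (Pi) as the only phosphorus source, each protein has to supply the whole cell, so a feeble transporter could look dead. I need a matching set of wells with 1 mM glycerol-3-phosphate (G3P), which sustains basal growth and may let a small contribution show.

I will pregrow everything in selective medium with 1 mM G3P, wash, and withhold phosphorus for four hours. Then I will inoculate 0, 0.1, 1 and 10 mM Pi, each with and without G3P, balancing potassium with KCl. Empty vector, a known transporter and wild type go alongside. I want three biological replicates, followed for about 28 hours.

The empty vector will grow on G3P too, so only growth beyond it counts. Rescue on Pi alone is my clearest yes. A lead that needs both G3P and Pi suggests weak activity, while an equal lead without Pi does not establish transport.

This approach rests on few proteins, and liquid and agar can disagree, so I will check with spots and cellular phosphorus. Proof would take radiolabeled uptake.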